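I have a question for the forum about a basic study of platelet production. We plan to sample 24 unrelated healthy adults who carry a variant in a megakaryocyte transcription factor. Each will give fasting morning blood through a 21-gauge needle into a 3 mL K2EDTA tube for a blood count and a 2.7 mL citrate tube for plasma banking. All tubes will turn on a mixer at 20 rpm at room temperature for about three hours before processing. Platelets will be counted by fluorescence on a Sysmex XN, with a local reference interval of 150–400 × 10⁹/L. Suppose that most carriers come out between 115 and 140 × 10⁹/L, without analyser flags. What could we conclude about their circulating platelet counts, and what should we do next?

Counts of 115–140 × 10⁹/L would suggest mild thrombocytopenia, provided that the tube reflects the circulation.

A megakaryocyte variant might produce large platelets that an impedance counter misses, but fluorescence counting largely removes that problem. Dilution by liquid citrate is irrelevant because the count comes from the EDTA tube. Fasting morning collection through a 21-gauge needle should not cause a deficit of this size, and occasional difficult draws would not explain most of the group.

EDTA-dependent clumping deserves more thought, since it develops with time at room temperature and can escape flags. However, the usual antibody-mediated form affects roughly one person in a thousand, so it would not coincidentally appear in most of 24 unrelated adults. It would need to be linked to the variant, which is conceivable but a much less direct explanation than altered platelet production.

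The three hours of rotation are shared by every sample, so consistency across donors cannot exclude a handling effect. Yet counts in EDTA are ordinarily stable for considerably longer, and EDTA suppresses the calcium-dependent aggregation that agitation might encourage. The remaining risk is that carrier platelets are unusually prone to clumping or fragmenting in the tube. Healthy controls would not reveal that, and neither reliably would the citrate tube, which receives the same treatment. A fresh count would.

The best reading is therefore that most of these carriers really have mildly low circulating counts. Confidence in that is high, although the counts alone would neither establish that the variant is responsible nor distinguish reduced production from shortened survival or splenic pooling.

The study can proceed, with one inexpensive check: in the first few carriers, count the EDTA tube and examine a film within minutes of collection, then repeat both at three hours. The counts are expected to agree, with no clumps. The next step would then be to compare counts and immature platelet measurements with those of ancestry-matched noncarriers.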